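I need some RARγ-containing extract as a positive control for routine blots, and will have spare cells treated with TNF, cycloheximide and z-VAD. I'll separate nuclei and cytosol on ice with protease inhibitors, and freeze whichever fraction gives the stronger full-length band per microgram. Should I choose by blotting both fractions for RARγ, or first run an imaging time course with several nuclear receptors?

Degradation during extraction is the obvious hazard, and your cold, inhibitor-containing buffer addresses it. What catches my eye is a single nuclear protein being tracked after a death stimulus, where selective and wholesale release can look alike. Indeed, your cocktail brings RARα out along with RARγ, unlike TNF plus Smac mimetic, which leaves RARα nuclear. Anyone inferring RARγ-specific regulation would need to image both under each treatment.

That error needs a claim about why the protein moved, however, and you're only choosing the tube with more of it. Nonspecific release may well occur, but the richer fraction is the richer fraction however the protein got there.

Go with the blot. Load equal amounts of protein from the two fractions, compare the full-length RARγ bands, and freeze the stronger sample in single-use aliquots.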